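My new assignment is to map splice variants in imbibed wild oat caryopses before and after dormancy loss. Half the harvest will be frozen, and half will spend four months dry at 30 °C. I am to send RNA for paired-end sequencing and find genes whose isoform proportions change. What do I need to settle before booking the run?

I need to settle the acceptance threshold. A strongly dormant red rice is known to lose about two RNA Integrity Number (RIN) units when similarly afterripened and then imbibed, while germinating fully. I cannot assume wild oat does, but if so, demanding RIN 8 could leave me with only dormant samples.

I will ask the facility to allow values near 6, then extract both lots together after the intended soak. If they differ, I will try another starch-tolerant method on both leftover powders, since good dormant RNA does not clear the extraction. An absent gap means the normal threshold. So does a cured one, with the new method used for everything.

Splicing makes coverage especially important. With poly(A) selection, broken RNA loses reads toward the 5′ end, which could resemble an isoform switch. After comparing transcript numbers, top transcripts and clustering, I will inspect each candidate from end to end.

If the afterripened lot alone stays at 6–7, I will sequence both with identical preparation and declare RIN confounded with dormancy status.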